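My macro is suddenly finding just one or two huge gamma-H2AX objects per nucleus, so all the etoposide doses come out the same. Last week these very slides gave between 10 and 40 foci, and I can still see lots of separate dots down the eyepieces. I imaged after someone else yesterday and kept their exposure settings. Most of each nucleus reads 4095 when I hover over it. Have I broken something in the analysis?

Your macro is probably fine, because the images are saturated. A value of 4095 is the ceiling of a 12-bit image, so the borrowed settings have pushed both the foci and the spaces between them to the same maximum. The macro then sees one or two big objects at every dose. No threshold or watershed adjustment can recover that lost detail, so you'll need to reimage.

Open one of last week's raw files and copy the exposure, gain, illumination power and binning from its metadata, checking that the objective matches too. Many acquisition programs can reload settings straight from an image. If those aren't available, start with your brightest slide, probably the highest etoposide dose, and lower the exposure until the brightest foci read about 3000. Check several fields with the saturation indicator on, ignoring the occasional uniformly bright, dying cell. Make sure foci are still detectable at the lowest dose, then keep those settings for the whole series.

Before redoing everything, take one low-dose and one high-dose field and run the unchanged macro. You should get separate foci and counts back around 10 to 40. If they still merge, run it on last week's images. Getting the old counts points to a remaining acquisition difference, such as focus or pixel size. Getting different counts means an analysis setting has changed too, so check the threshold and, in Fiji, the black background setting under Binary Options.

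Choose fresh fields for the real run, since yesterday's exposure may have bleached the ones you imaged, and save your settings as a named preset for next time.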